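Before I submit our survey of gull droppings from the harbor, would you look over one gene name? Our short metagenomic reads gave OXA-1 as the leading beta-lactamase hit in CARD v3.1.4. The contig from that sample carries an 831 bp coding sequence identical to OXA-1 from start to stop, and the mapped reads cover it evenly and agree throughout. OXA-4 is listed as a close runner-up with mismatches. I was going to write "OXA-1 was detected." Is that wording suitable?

Your wording is right. A name needs revisiting when it rests on reads matching a partial database entry. In your release, that happens with OXA-33 and OXA-140, which are both pieces of OXA-4. One would then follow those entries to the complete allele and seek confirmation in an assembly.

You already have an entire assembled gene that matches OXA-1, differs from the runner-up, and agrees with the reads. The identification therefore rests on your own sequence evidence. Keep the sentence, cite the database version, and submit without merging or renaming anything.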